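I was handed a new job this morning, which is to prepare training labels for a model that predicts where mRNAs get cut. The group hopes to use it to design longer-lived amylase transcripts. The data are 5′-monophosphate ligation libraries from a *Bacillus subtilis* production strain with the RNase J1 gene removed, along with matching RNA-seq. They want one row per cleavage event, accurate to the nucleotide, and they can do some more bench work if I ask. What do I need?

My main concern is that a read start only marks a cut if the cut left a monophosphate. RNases Y and III do that. EndoA and the glmS ribozyme leave hydroxyls, which won't ligate. Those sites will still turn up, though, because in cells without J1 something unidentified removes two nucleotides and exposes a monophosphate. Counting from the cut, I should see almost nothing at +1 and a good peak at +3. Raw peaks would teach the model the wrong bond, while shifting everything would spoil the Y and III labels. I have to classify sites first.

I'll begin by scoring each position against the 90% winsorized mean of the next 50 nt, leaving out the closest two. I'll keep ratios above 7.5 with more than 10 reads per million coding-sequence reads.

Then I'll look through clusters before merging, since trimming can repeat. At EndoA sites, guanosine at +6 tends to go with just the 2-nt shift, a pyrimidine with 2 and 4, and adenosine with extra shifts of 5 or more. Fragment stability might partly explain that, so it is only a guide.

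I'll request end-enriched sequencing with cDNA circularization to see original 5′ ends regardless of chemistry. I also need 3′ ends from a strain missing the four known 3′ exonucleases, dephosphorylated so that 3′ or cyclic phosphates don't block ligation.

Where directly ligatable ends abut, I'll keep the coordinate. Where only the circularization end abuts the 3′ end, and the monophosphate peak lies 2 nt downstream, I'll label the upstream junction and give its trimmed peaks one shared row.

To check, I'll look for fixed 3′ ends, search unexplained peaks for EndoA's motif, and ask whether deleting the nuclease removes original and shifted ends relative to local RNA abundance. I won't weight labels by height, since the trimmed fraction is unknown, or reuse these offsets for wild-type data, other species or other hydroxyl ends without testing.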